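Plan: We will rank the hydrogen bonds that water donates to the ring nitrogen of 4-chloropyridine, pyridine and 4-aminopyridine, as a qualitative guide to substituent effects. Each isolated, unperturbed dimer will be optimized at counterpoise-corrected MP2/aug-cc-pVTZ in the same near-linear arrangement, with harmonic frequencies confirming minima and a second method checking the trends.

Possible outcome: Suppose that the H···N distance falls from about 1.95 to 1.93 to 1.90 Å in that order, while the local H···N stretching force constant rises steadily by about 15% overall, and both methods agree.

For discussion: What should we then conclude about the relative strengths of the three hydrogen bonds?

Distance and force constant both describe the bottom of the potential well, while binding energy describes its depth. Reading a shorter, stiffer bond as a stronger one therefore relies on the three wells having similar shapes, so we should ask whether anything in our dimers would break that relationship.

It can break when something else holds the partners in position, such as a covalent scaffold, crystal packing or an applied field. A contact can then be squeezed short without being more favourable. Our dimers are isolated and freely optimized, so that does not apply. It can also break when different atoms or binding geometries are compared, but we have the same donor meeting the same kind of nitrogen in the same nearly linear arrangement. The substituents sit across the ring, too far away to touch the water, and although the amino group offers another binding site, that would be a different minimum from the one we are ranking.

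The numbers themselves could mislead if we were using ordinary intermolecular stretching frequencies, which depend on masses and mix with other motions. A local force constant avoids both problems. The distance steps of 0.02 and 0.03 Å are small, and may be comparable to the absolute error of MP2, but we expect that error to be largely shared across such close relatives. Counterpoise correction with a large basis makes superposition error an unlikely source of the trend, and the second method's agreement argues against a quirk of MP2.

The order also makes chemical sense. Chlorine withdraws electron density and should make the nitrogen lone pair a poorer acceptor, whereas the amino group donates density into the ring and should make it a better one. Both electrostatic attraction and donation into the water's O–H antibonding orbital should rise accordingly, shortening, stiffening and deepening the well together.

Given that outcome, we should conclude that the hydrogen bond is weakest with 4-chloropyridine, intermediate with pyridine and strongest with 4-aminopyridine. The 15% is a change in stiffness and need not be the percentage change in binding energy. For the qualitative guide we want, we can state the ranking with confidence and proceed as planned.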